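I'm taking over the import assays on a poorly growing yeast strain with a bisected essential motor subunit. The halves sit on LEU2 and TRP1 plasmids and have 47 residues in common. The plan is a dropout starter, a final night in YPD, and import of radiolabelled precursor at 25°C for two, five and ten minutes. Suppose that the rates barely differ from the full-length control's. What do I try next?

I could reach for a more demanding precursor. But I'd still be assuming that sick cells remain the same through a long period of growth, and a population rarely stays uniform if some members can get well. I remember this from yeast editing vectors with duplicate promoters. The vigorous colonies are often unedited, probably because recombination has freed them from the nuclease.

My duplicate is the common coding stretch. A cell that used it to restore the gene would need only one plasmid, and YPD wouldn't object. With illustrative doubling times of two and five hours, such cells gain about 150-fold in a day. I'd be assaying repaired mitochondria and calling the split benign.

So the medium changes first. Both markers need selecting all the way, since one night off selection can be enough for full-length protein to show, and constant selection can keep it below detection. I'll return to the earliest frozen stock and use synthetic glucose without leucine or tryptophan through to harvest, for the doubly marked control too. Then I'll blot for both halves. If reversion was responsible, intact protein should appear in the YPD preparation. Only batches without it will go into the repeat assay.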